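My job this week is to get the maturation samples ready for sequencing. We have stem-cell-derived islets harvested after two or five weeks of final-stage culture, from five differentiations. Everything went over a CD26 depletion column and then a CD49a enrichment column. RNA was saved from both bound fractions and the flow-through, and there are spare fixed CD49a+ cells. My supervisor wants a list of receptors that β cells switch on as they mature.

Bulk RNA will include every cell the column retained, and δ cells can be retained with β cells. They could be something like one cell in six, enough to put a δ-cell receptor on my list. Labs disagree about this carryover, and CD49a on δ cells is only a possible explanation, so I need our own numbers.

The decisive choice is the antibody paired with insulin. It must be somatostatin, because glucagon, NKX6.1 and SLC18A1 would all leave δ cells unidentified.

1. I'll stain each preparation for insulin and somatostatin, with DAPI, plating thinly so that touching cells don't pass for one cell with both hormones.

2. I'll assign about 500 cells to four bins: insulin-only (presumptive β), somatostatin-only (δ), both (polyhormonal) and neither (other).

3. I'll divide each bin by the DAPI+ total. The first gives estimated β purity and the second gives δ carryover. For a fraction p among n cells, the 95% counting margin is about 1.96 × √(p(1−p)/n). If p were 0.10 with 500 cells, that would be about 2.6 percentage points.

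4. I'll run INS, GCG and SST qPCR on the CD26+, CD49a+ and flow-through RNA. If SST is highest in the CD49a+ fraction, that supports co-purification. High INS alone can't establish purity. Should GCG stay high or many cells lack both stains, I'll stain another aliquot for glucagon and SLC18A1.

5. If δ cells are plentiful, I'll call the samples β-enriched with δ cells. I'll compare their share at two and five weeks, since a change could look like maturation, particularly for SST and HHEX. That share goes into the model as a covariate if five differentiations can support it.

6. Before crediting any important receptor to β cells, I'll co-stain it with insulin and with somatostatin. Negligible signal in δ cells would argue against them as its source.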